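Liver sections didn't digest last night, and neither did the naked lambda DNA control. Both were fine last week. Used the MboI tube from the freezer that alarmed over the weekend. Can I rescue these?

Yes, very likely. Failure on naked lambda points to the reaction itself, and the MboI from the alarmed freezer is the obvious suspect. Fixed chromatin usually tolerates an extra night at 37 °C, so the sections should be worth digesting again.

1. Wash the sections twice in cold buffer and hold them at 4 °C. A day or two should be fine. If you're waiting for a delivery, use PBS with 1 mM EDTA to limit nucleases, and wash it out before digestion.

2. Get MboI and buffer from another freezer. Test the old and new enzyme in fresh buffer, using about 5 units on 0.5 µg lambda for an hour at 37 °C. Make sure the lambda is from a dam negative strain, since Dam methylation blocks MboI. If only the new enzyme cuts, discard the old tube. If both cut, suspect last night's buffer or setup. If neither does, check the lambda.

3. Meanwhile, treat a small piece of tissue with proteinase K, reverse the crosslinks and run the DNA on a gel. High molecular weight DNA means you can proceed. A low smear means degradation, which is a real possibility in liver, and I'd then start from new sections.

4. Equilibrate the sections in fresh digestion buffer with your usual Triton, then add the normal amount of tested enzyme for four hours to overnight. Skip the SDS step, since they're already permeabilized and a repeat risks damaging the nuclei.

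5. Check another piece before fill-in, and carry on if the smear matches last week's. Note the extra incubation so you can compare cis fraction and dangling ends in a shallow sequencing run.

If nobody has MboI, DpnII in its own buffer cuts the same site and leaves the same overhang. Also test or replace any Klenow, ligase and ligase buffer from that freezer, or you could lose the rescued samples at the next step.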